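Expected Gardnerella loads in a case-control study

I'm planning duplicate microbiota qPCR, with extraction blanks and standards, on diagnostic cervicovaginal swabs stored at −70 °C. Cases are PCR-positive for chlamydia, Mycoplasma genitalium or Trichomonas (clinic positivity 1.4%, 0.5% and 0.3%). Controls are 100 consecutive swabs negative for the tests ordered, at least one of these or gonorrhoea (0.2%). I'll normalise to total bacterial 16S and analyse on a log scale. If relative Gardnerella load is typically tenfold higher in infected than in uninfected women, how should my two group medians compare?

The ratio of medians depends on how well each group represents infected and uninfected women. Cases are confirmed by PCR, whereas controls were tested only for what was ordered, so a few could carry an undetected infection.

The clinic rates put a rough ceiling on this. All four infections together amount to about 2.4%, and every control has already tested negative for at least one, so you would expect perhaps one or two infected women among the 100. Even if both had very high Gardnerella loads, they would only move the control median from the 50th to about the 51st percentile of uninfected women. That narrows the gap slightly, by much less than ordinary sampling variation. Normalising to total 16S accounts for differences in how much bacterial material each swab collected.

Gardnerella loads vary widely between women, so report a confidence interval and don't expect the ratio to be exact. Your case median should be roughly ten times the control median, or about one unit higher on a log10 scale.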